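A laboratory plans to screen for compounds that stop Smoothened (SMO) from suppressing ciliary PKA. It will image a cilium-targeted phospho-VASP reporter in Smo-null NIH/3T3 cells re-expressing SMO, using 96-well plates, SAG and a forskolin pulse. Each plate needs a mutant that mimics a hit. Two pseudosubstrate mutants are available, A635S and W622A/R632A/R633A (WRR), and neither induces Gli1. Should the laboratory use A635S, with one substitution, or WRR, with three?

Both candidates have qualified by failing a test that the screen will never perform. Yet mutants that share a downstream defect need not agree at an earlier step, and counting substitutions cannot say which will differ. A control has to show its defect in the measurement being made.

In this case the qualifying test is transcription, whereas the screen reads phosphorylation inside cilia. A control that still suppressed phosphorylation would resemble the uninhibited wild-type wells. The assay window would appear too small, and a workable screen might be abandoned.

The better choice is A635S, although this cannot be deduced from the Gli1 results. WRR can lower the reporter despite being unable to activate transcription, and the reason is unresolved. A635S, designed to convert the pseudosubstrate into a substrate, suppresses less, possibly because PKA phosphorylates it and lets go.

Because findings differ between laboratories, confirm the choice on a pilot plate. Compare both mutants with wild-type and null cells, checking that ciliary SMO levels match wherever it is expressed. Give 100 nM SAG for 24 hours, followed by 15 minutes of forskolin, starting at 100 nM and titrating to an intermediate response. Score phospho-VASP/GFP and Gli1 mRNA separately, and keep null wells to define the ceiling, which A635S may not reach.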